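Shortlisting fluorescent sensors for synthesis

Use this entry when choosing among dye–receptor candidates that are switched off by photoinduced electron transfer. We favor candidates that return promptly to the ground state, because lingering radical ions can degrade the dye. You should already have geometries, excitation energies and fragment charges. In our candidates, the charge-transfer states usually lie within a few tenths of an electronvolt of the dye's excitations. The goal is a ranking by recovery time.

1. Put the ground state and all low excitations, including bright ones, into one donor-minus-acceptor charge matrix. This multistate fragment charge difference setup is the crucial choice. Isolated pairs can overstate recombination couplings 30–100 times, making slow sensors look fast, although separation couplings stay within about threefold either way.
2. Exempt no candidate for its purity or large ground-state gap. Fairly pure states still mix, and the gap multiplies the resulting error.
3. Diagonalize the matrix, because eigenvalues near 0 and ±2 identify the neutral and charge-transfer blocks.
4. Convert the Hamiltonian to that basis and rediagonalize blockwise, so that only the interblock couplings remain off the diagonal.
5. Extend the state list until values hold steady, since omitted states can distort recovery.
6. Rank using Marcus–Levich–Jortner rates plus internal conversion, because channels compete. This requires weak coupling and localized states. Use relaxed geometries and state-specific solvation, since driving forces strongly affect rates.
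7. Check pairwise and multistate predictions against an existing sensor's measured recovery. Outside results are mixed, so never apply a blanket correction.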